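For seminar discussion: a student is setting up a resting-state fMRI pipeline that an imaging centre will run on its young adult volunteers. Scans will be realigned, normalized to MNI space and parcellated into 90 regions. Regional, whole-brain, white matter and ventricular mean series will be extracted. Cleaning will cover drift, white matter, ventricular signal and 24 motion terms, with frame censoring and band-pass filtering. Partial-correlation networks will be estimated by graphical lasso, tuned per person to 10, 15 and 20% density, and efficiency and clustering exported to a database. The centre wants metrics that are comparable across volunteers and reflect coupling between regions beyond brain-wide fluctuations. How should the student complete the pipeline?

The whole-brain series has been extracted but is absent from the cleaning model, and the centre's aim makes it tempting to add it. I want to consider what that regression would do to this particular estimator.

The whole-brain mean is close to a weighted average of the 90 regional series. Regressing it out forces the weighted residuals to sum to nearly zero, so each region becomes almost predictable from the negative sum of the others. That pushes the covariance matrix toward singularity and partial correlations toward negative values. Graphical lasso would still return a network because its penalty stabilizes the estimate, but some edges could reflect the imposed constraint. That calls for caution with negative edges, but what happens if the signal stays in? Conditioning on the other 88 regions would largely remove it in an unpenalized fit. At 10 to 20% density, however, most coefficients are zero, so shared fluctuation can survive and decide which edges are chosen. Motion contributes to that fluctuation even after routine cleaning, so efficiency and clustering risk tracking how still each volunteer lay. This threatens both of the centre's aims. An extra whole-brain node would face the same penalty, whereas prior regression removes the signal without shrinkage.

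I would regress the whole-brain series from every regional series and fit graphical lasso to the residuals. I would also retain the unregressed metrics, checking both versions against mean framewise displacement at each density, since regression has its own distortions and may not remove all motion dependence.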